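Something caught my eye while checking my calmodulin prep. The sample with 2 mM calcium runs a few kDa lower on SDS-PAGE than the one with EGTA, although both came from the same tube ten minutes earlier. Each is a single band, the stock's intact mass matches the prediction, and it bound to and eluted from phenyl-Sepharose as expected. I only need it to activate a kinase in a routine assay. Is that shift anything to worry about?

No, that shift is just what healthy calmodulin does. It binds calcium even in SDS and migrates faster as a result, typically appearing a few kDa smaller than it does with EGTA. Together with the correct mass and the phenyl-Sepharose behaviour, it is good evidence that your prep is functional.

Go ahead with the kinase assay. About 1 µM calmodulin saturates most calmodulin-dependent kinases, with calcium at 0.5 to 1 mM above any chelator present. Remember to count EGTA carried over from the phenyl-Sepharose elution, and include one reaction with excess EGTA for your unactivated baseline.

On future gels, keep adding either calcium or EGTA to the sample, since partial calcium occupancy can give a doublet or smear that looks like degradation.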